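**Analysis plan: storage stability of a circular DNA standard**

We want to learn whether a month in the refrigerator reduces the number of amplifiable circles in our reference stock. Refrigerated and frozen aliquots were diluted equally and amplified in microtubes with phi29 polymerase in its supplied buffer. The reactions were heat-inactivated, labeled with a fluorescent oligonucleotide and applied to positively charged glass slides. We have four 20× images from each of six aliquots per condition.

The natural first choice is to count spots with one fixed threshold and compare the groups, and that is appropriate here. Such counts become unreliable when products grow while tethered to streptavidin-coated glass, where they spread into faint shapes with multiple peaks. That format calls for 15% PEG 4000 during amplification. Our products grew in solution and met glass only after synthesis had ended, so we will keep the existing reactions and images.

We will subtract background and apply identical intensity and size limits to every image, with the storage labels hidden. We will inspect the outlines to confirm that neighboring spots are resolved. The four fields will be averaged to give one value per aliquot, since the aliquot is the independent replicate.

The result will be the mean refrigerated count divided by the mean frozen count, with a 95% confidence interval based on variation among aliquots. We will report it as relative recovery, because an absolute concentration would require calibration of how many products settle on the slide.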